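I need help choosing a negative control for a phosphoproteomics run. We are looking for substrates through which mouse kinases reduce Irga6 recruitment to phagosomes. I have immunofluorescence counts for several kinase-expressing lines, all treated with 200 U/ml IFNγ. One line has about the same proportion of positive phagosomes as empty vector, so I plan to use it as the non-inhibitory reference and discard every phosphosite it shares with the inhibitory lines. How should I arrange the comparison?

Qualify that reference before booking the run. If it inhibits recruitment, your filter could discard the very sites you want. Heavy IFNγ stimulation can conceal inhibition, and positive counts overlook phagosomes that have merely become fainter.

Treat vector cells for 24 hours with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. Find the smallest dose with reliable Irga6 loading. It may be near 0.3 U/ml, although that figure has little evidence behind it. Retest your reference against its inactive mutant and vector there, further up the slope and at 200 U/ml, checking that Irga6 levels match.

Outline 20–40 phagosomes per condition using an independent marker, and record background-corrected Irga6 intensity at one unsaturated exposure. Calculate 1 − (kinase mean / control mean) by dose, with confidence intervals from independent repeats.

Keep the reference if loading is unaffected throughout. Otherwise, compare each kinase with its own inactive mutant and omit the shared-site filter. Remember that a kinase can phosphorylate its target even at doses where loading looks normal.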